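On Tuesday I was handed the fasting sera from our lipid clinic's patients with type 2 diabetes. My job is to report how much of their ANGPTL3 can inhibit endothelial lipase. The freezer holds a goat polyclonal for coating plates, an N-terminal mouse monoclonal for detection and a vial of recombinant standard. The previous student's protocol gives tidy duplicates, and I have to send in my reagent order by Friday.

I need trimers, since those do the inhibiting. The inherited pair also counts full-length monomer, apparently inactive and the main form in serum, against a mostly trimeric standard. I could overshoot more than twofold.

I will use the monoclonal for both capture and detection, so single chains cannot give signal. I'll order wild-type trimer and monomeric L124A, spike them separately into serum and size-fractionate it. Only wild type should lift the early trimer peak. Evidence for monomer predominance is thin and comes from healthy donors, so I'll measure these patients' trimer-to-total ratios myself.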